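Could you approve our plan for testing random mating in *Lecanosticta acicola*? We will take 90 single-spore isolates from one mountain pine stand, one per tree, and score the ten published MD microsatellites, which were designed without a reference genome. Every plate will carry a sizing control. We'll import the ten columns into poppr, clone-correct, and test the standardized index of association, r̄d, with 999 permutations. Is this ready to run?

Your import step turns every marker into a separate locus, although the panel's designers couldn't see where their markers lay. Whenever two measurements draw on the same underlying thing, they tend to agree, and a test that assumes independence reads their agreement as a finding.

Here the test shuffles each column separately to imitate random mating. Markers that share DNA are inherited together however freely the fungus mates, so they lift the observed r̄d relative to the shuffled values. You could end up calling a sexual population clonal. Clone correction won't prevent that, because it removes repeated isolates and leaves repeated columns.

This panel does contain such markers. In the reference assembly, MD11 lies inside MD1, and MD6 overlaps MD10 by 66 nucleotides, so you have at most eight independent loci. Keep one member of each pair, choosing by scoring reliability, then completeness, then diversity, along with the other six. Redefine your multilocus genotypes from those eight, check that the genotype accumulation curve levels off, and only then clone-correct. Run `ia` with 999 permutations on the full and corrected data, treating the latter as primary. Finally, repeat with the other member of each pair, which should give the same conclusion.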